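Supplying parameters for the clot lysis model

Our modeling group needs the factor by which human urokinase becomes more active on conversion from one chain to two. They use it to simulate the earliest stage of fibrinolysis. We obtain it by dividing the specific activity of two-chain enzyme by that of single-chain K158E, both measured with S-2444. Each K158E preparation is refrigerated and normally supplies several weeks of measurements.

1. Add 10 mM benzamidine directly after dialysis. Urokinase apparently cleaves even K158E after residue 158, and just 1% conversion caps the measured factor near 100.
2. Remove the inhibitor by size exclusion immediately before each session, because carryover inflates the factor.
3. Measure at once and discard the surplus, since cleavage can resume.
4. Compare every session with fresh protein, replacing batches whose activity rises. Evidence for this activation is limited, and prolonged protection is unverified.
5. If K158E matches the blank, give the modelers a lower bound on the factor, because its denominator is only an upper limit.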